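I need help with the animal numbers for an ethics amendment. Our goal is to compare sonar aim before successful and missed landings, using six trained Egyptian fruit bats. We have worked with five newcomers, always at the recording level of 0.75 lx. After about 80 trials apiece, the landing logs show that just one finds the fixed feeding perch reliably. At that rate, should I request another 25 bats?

Hold the request and change the lighting first. Your pass rate describes bats learning in near darkness, where few are expected to qualify. Those same animals may perform well there after learning the perch's location by sight, so extrapolating could greatly inflate your numbers.

1. Bring the four unsuccessful bats into the room at about 28 lx. Leave the perch in place and let them find its food freely, with inaccessible food elsewhere as an odor control.
2. Run trials from varied starting points, with three-minute rests after landings, until each reaches 80% two days running.
3. Return to 0.75 lx and require that score again, counting landings that take several approaches.
4. Calculate additional animals as (6 − total qualified) divided by the pass fraction under the new procedure, rounding up.

If all four qualify, that gives one more bat, plus a reserve, since so small a group estimates the fraction poorly. The evidence for lit training is itself thin, and this also checks it in your room. Record training histories, because your first bat's will differ.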